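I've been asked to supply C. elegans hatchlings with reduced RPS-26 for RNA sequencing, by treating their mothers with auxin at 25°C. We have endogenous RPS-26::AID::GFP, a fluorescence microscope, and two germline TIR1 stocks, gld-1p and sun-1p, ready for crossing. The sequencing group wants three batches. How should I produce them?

Both stocks are labelled "germline", yet my sample is the next generation. A tissue label says where a tool is expressed, and two tools that share one can leave very different effects downstream. Dose may not close that gap.

Here the difference has to be known rather than deduced. The mainly distal gld-1p leaves hatchling RPS-26 untouched even at 1 mM auxin, for reasons still unclear. If I crossed that stock in, I'd sequence undepleted larvae and might report that transcription ignores a ribosomal shortage.

So the driver is my first decision. I'll use sun-1p, which also acts in early embryos, and make it homozygous with the tag. Mothers will get 250 µM for 24 hours from L4, with untreated sisters as controls. I'll check each batch for a drop of about 12% in fluorescence per area. That small deficit slows early growth but fades during L1, so I'll harvest promptly after hatching.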